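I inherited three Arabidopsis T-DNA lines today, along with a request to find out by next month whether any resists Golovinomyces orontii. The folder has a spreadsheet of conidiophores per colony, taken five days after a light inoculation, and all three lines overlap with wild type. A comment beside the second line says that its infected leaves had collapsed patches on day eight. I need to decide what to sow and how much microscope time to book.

A spreadsheet like this comes from spreading spores thinly enough to tell colonies apart and scoring before they touch. That works for early defences. But my second line reacts late, and a thin inoculum may make it later and weaker still. Mildew depends on live cells, so counting before the collapse could have missed real resistance.

What I most need is a dense inoculation, about 100 conidia/mm², read on day seven by leaf area.

I'll sow wild type with the mutants and inoculate them together at three weeks. Agar-coated coverslips in the tray will tell me what actually landed. A small pilot comes first, because I want the harvest about three days after lesions emerge and may have to move it. An uninoculated tray will show whether patches form on their own.

For each genotype I need at least ten leaves from ten different plants. I'll photograph them for green, yellow and brown area, then stain with trypan blue. On each I'll count mature conidiophores in five random fields of about 0.16 mm². I mustn't slide past dead or empty spots, as they may hold the very effect I'm after. With colonies fused, my value per plant is the total count ÷ (5 × 0.16 mm²). I'll sow again for an independent repeat.

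I still want plants at about 1 conidium/mm² alongside, for hyphal lengths through day four and per-colony counts on day five. If those are normal and late sporulation drops, I can suggest late-acting resistance, though I can't say the necrosis causes it. If nothing drops, I'll check that lesions came well before harvest.

These settings have little behind them, and I'm changing dose, day and unit at once. To untangle that, I'll compare genotypes per area at 1, 20 and 100 conidia/mm² on both scoring days.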